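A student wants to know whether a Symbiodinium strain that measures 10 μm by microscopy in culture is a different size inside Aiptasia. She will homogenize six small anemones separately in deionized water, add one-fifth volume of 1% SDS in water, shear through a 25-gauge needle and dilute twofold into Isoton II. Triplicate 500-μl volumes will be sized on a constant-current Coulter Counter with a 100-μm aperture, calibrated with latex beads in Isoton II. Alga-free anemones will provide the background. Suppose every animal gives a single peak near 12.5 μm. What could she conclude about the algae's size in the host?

Before interpreting the peak, it helps to work out what liquid the algae are being measured in. A Coulter Counter senses the resistance change as a particle displaces electrolyte in the aperture. At constant current, the voltage pulse is proportional to particle volume multiplied by the resistivity of that liquid.

Her homogenate is essentially water, with little salt contributed by a small anemone or the SDS. Diluting it twofold into Isoton II gives roughly half-strength electrolyte, with nearly twice the resistivity of the full-strength Isoton used for calibration. Since the sample is what flows through the aperture, each cell will give nearly twice the pulse it should. Doubling apparent volume multiplies diameter by the cube root of two, about 1.26, so an unchanged 10 μm cell would read about 12.5 μm. That accounts for essentially the whole difference. All six animals would agree because they share the same dilution, and alga-free anemones reveal background particles without testing the size scale.

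Osmotic swelling in water is another possibility, but the algal wall should restrain it well short of a doubling in volume. Clumping could also double the volume, although after SDS and shearing it would more likely add a shoulder or second peak than replace all the single cells.

She therefore cannot conclude that the algae are larger in the host. The likeliest reading is that they are still about 10 μm, with smaller real differences unresolved. She should run the latex beads in the exact final mixture, where I would expect them to read roughly 25% too large, and then recalibrate in it or match the sample's conductivity to Isoton. Putting cultured algae through the same preparation, and measuring freshly released symbionts by microscopy, would give her a like-for-like comparison.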